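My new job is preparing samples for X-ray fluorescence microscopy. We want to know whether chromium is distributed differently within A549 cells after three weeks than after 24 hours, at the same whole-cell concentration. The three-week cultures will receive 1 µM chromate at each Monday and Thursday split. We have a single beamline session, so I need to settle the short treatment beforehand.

First I must measure both exposures in bulk pellets, as chromium divided by total cell volume, using untreated controls and a two-week pilot. Passaged like this, A549 cells end up with about a third of their day-one chromium, so equal dosing would give me badly mismatched maps.

If my pellets confirm the drop, I'll try 1 µM × chronic level / acute level, around 0.35 µM. That presumes proportional uptake, so I'll also assay doses on either side. The beamline samples will get the dose interpolated to meet the chronic level.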